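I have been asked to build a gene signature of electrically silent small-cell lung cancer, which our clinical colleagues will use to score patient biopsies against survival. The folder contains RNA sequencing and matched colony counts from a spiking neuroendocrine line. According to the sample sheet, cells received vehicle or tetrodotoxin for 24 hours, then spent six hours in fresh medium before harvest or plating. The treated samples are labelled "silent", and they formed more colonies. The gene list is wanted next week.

First I need samples harvested with the blocker still on, matched to colonies grown under unbroken block. Those six hours in fresh medium undermine the label. Excitable cells can compensate for a day of silence and become hyperactive when freed, which would explain the extra colonies. My "silent" signature could really describe stimulation, and the survival analysis would then be read backwards.

Here is the order I will work in.

1. I will relabel the existing samples "washout" and request parallel cultures in vehicle, continuous 1 µM tetrodotoxin, and 24-hour treatment with release. For the continuous arm, even the harvest rinses must contain drug.
2. I will pair the RNA with colony assays, because a brief viability test can miss the effect. A non-excitable line gets identical handling and should not respond.
3. I will ask for phospho-CREB, an activity marker, at baseline, under block and at several points after release, including six hours. Calcium imaging or patching would strengthen this, since rebound firing in these cancers is still an inference.
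4. I will derive the signature from continuous block against vehicle, once silencing is verified. A later washout harvest cannot substitute, because nobody knows how long rebound lasts.
5. If we validate in mice, I will use cells carrying luciferase and the chloride channel PSAM4-GlyR, as systemic tetrodotoxin is too toxic. The ligand uPSEM817 goes in at 0.3 mg/kg intraperitoneally, five days weekly, from day three for outgrowth or from injection for seeding. Channel-positive and channel-negative cells each need ligand and vehicle groups. I must confirm that our line's chloride gradient permits silencing, and narrow the dosing gaps if withdrawal produces overshoot.

Fewer colonies under maintained block, with the control line unchanged, would tell me that firing supports growth. Until I have that comparison, I will hold the gene list back.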